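Laboratory stocks do things we never chose them for, and our experiments get the credit. Make a plant protein in *E. coli*, and it can arrive already phosphorylated, probably by bacterial kinases. Add your own kinase, probe with an antibody, and you may announce a substrate that your enzyme never touched. Any supposedly blank starting material can supply the result like this.

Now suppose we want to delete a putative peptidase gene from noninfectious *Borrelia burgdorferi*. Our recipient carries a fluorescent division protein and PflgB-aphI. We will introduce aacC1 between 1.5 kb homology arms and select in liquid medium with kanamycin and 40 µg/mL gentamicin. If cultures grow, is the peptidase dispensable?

Our recipient corresponds to the purified protein, and growth to the antibody signal. Any tolerance present beforehand will pass for gene replacement, so we could call an essential gene dispensable.

And here tolerance is known. PflgB-aphI can lift the gentamicin concentration needed to stop growth from about 20 to 80 µg/mL, perhaps through weak activity of its enzyme on gentamicin. Untransformed cells can grow at 40. Unlike stray phosphate, however, this background can be overcome by dose, since aacC1 cells grow even at 640. So titrate the marked recipient first, select with at least 80 µg/mL gentamicin plus 200 µg/mL kanamycin, run a no-DNA control, and verify the deletion by PCR.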